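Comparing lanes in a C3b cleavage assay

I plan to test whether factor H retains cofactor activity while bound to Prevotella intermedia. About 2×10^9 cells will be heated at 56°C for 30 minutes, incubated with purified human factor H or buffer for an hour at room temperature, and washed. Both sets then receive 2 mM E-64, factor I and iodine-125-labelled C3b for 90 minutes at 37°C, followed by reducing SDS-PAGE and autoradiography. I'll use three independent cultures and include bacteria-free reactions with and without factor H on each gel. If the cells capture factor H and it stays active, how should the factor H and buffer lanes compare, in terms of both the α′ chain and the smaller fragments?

Factor I cleaves C3b only when a cofactor is present. With factor H, it cuts the α′ chain, of roughly 105 to 110 kDa, into fragments of about 68 and 46 kDa, then trims the latter to about 43 kDa. The 75 kDa β chain is spared and serves as a loading reference. After washing, the cofactor available should be the factor H retained by the cells.

Bacterial proteolysis could imitate this reaction, since P. intermedia makes the C3-degrading cysteine protease interpain A. However, 2 mM E-64 is ample to inhibit that enzyme while sparing factor I, a serine protease. Any remaining proteases would have to consume much of the C3b to obscure the comparison. That is unlikely after heating and inhibition, and it would be evident in the buffer lane.

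Heating could also alter the surface and increase factor H capture. Treatment at 56°C is fairly mild, so it is unlikely to create most of the binding, and both sets of cells receive it. A change in the amount captured would affect the extent of cleavage, but could not make inactive factor H work as a cofactor. It matters mainly if the result is used to estimate how much activity live bacteria acquire.

If captured factor H stays active, its lane should show a weaker α′ chain and stronger fragments at about 68 and 43 to 46 kDa, matching the positions in the bacteria-free reaction containing factor H, although cleavage may be less complete. The buffer lane should retain a strong α′ chain with few or no fragments, like the bacteria-free reaction without factor H. The β chain should be similar throughout. The 43 to 46 kDa bands will probably be the clearest indicator, because the 68 kDa fragment runs close to β.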